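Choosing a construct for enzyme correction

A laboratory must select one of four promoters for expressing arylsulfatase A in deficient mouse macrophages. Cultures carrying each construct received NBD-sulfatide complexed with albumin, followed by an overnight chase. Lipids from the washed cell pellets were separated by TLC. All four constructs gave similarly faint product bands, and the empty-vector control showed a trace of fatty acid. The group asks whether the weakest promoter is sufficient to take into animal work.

The telling detail is that every lane came from a washed pellet. Fluorescent products of NBD-sulfatide largely leave the cell, so cultures with very different turnover can retain similarly little. Albumin loading weakens the signal further. These data cannot yet support a choice of promoter.

Because sulfatide is negatively charged, it can be delivered much like DNA. The cationic reagent FuGENE HD can roughly triple or quadruple uptake relative to albumin, and other transfection reagents should not be assumed equivalent. Macrophages do load this way, but the gain in them is unknown. Repeat the measurement as follows.

1. Pilot both carriers, assessing viability and cell-associated sulfatide per milligram of protein. Settle complexing time, serum content and reagent ratio here, since their optima are not established.
2. For each subconfluent 35 mm dish, dissolve 5 nmol dried NBD-sulfatide in 1.5 µL methanol. Mix with 1.5 µL FuGENE HD and add to phenol red-free medium. Include wild-type and empty-vector cultures.
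3. Load for 6 hours at 37 °C and wash. Check microscopically for labeled perinuclear vesicles, because extracts also contain surface-bound lipid.
4. Chase for 18 hours in fresh medium, and save that medium.
5. Apply it to a conditioned C18 column, wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry.
6. Redissolve and separate by TLC in chloroform/methanol/acetic acid (190:9:1), with NBD-labeled sulfatide, galactosylceramide and fatty acid standards. Scan at about 473 nm excitation and 537 nm emission.

Rank the constructs by released product per milligram of protein above the empty-vector value, after checking that loading was comparable. Require galactosylceramide as evidence of correction, because deficient macrophages can release fatty acid without arylsulfatase A, apparently by direct deacylation. The weakest promoter remains a candidate only if it restores the share of wild-type turnover that the project needs.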